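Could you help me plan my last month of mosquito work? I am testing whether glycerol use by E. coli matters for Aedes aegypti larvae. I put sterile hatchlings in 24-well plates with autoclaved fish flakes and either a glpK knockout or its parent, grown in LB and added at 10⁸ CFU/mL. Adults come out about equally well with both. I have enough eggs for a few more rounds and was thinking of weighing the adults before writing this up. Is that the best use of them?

Spend those eggs on a lower dose. Your LB-grown cells probably arrive carrying enough nutrients to hide a metabolic defect, and weighing adults leaves that supply intact. A small inoculum has to grow on the flakes.

Repeat with washed knockout and parent at 10³ and 10⁸ CFU/mL side by side, raising the low dose only if the parent fails. Plate water and fourth instars to check that the knockout multiplies and colonises normally. If it does, losing adults only at the low dose indicates a masked contribution. This is untested for glycerol, so either outcome is possible.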